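A hurried reader might take falling fluorescence in a tissue-matrix preparation to mean that no crosslinks are forming. Crosslinks do glow, but the reagents that create them also dim the matrix's own fluorescence, possibly by oxidation, so crosslinking reads too low. More generally, a treatment can change the background along with the target.

**Exercise**

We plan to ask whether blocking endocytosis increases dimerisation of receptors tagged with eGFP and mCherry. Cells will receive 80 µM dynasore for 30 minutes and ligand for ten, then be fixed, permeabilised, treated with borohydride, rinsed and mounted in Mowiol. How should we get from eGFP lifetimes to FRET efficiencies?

**Solution**

One group receives an extra substance before an optical measurement. Any change it makes to the background will be credited to the target. Dynasore corresponds to the crosslinking reagents and eGFP to the crosslinks, although here light is gained rather than lost. That light happens to decay quickly, suggesting dimers that do not exist.

Dynasore fluoresces in green and red, can survive all this processing, and spreads through the mountant. It can pull apparent lifetime from about 2.0 to 0.7 ns. A treated donor-only reference cannot reliably correct this, because the drug's share of photons varies with expression and quenching.

First carry cell-free wells, untransfected cells and donor-only cells through mounting, with drug or vehicle. Inspect both raw channels. If diffuse light or shortened donor-only lifetimes appear, switch to dynamin knockdown. With clean blanks, calculate E = 1 − τDA/τD from lifetimes with and without acceptor in the same row, and confirm that acceptor anisotropy falls too.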